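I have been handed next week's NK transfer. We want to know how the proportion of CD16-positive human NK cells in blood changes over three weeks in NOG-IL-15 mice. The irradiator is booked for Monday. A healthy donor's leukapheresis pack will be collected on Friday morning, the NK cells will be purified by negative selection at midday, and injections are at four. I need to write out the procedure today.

The usual approach is to wash the cells and inject them straight away, and its weakness is that washing does not switch off an activated cell. That matters after a couple of weeks on feeders with IL-15 and IL-21. Such cells can release IFN-γ and make irradiated IL-15 transgenic mice lose weight within a day or two, severely with some donors. I would give those cultures their last two to four days without cytokines.

My cells, though, leave the donor on Friday morning and enter the mice that afternoon. They never meet a feeder or an added cytokine, so there is no culture-driven activation to wear off. Holding them in plain medium would only cost me live cells. Direct transfer is right, and I will proceed as follows.

1. On Monday, I will weigh the mice and give 0.9 Gy, since this strain tolerates 1.5 Gy poorly.
2. On Friday, I will isolate and count the NK cells and check their viability. I will stain for CD56 and CD3, because contaminating T cells could cause graft-versus-host disease later.
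3. I will measure CD16 on the same sample to get my starting value.
4. I will wash the cells, resuspend them in sterile saline and give each mouse the same intravenous dose, aiming for ten million if the yield allows. The hosts' human IL-15 will support them.
5. I will record weights just before injection and daily afterward, following our approved humane endpoints as for any irradiated animal.
6. I will take blood weekly for three weeks, count human CD45⁺CD56⁺ cells and report the CD16-positive fraction for each mouse, keeping the panel and gates constant.

Both bookings can stay as they are.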